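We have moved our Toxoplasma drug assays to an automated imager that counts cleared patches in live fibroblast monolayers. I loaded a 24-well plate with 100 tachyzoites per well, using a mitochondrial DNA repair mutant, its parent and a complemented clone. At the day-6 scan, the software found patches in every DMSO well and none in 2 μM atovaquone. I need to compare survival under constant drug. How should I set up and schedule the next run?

Move the final treated scan to about day 12 and keep atovaquone on throughout. The imager detects destroyed host cells, so parasites that survive but replicate slowly give the same early zero as dead ones. Washing out the drug might produce patches sooner, but you would then be measuring recovery.

1. Infect as before and allow 4–5 hours for invasion without drug. Prepare separate DMSO plates, an early treated plate, main treated plates and spares.
2. Remove the medium and uninvaded parasites. Add matched DMSO or atovaquone at 1.5, 2 and 3 μM. Doses well above the EC50 can still separate strains.
3. Leave the main plates in the incubator, because stage movement can spread parasites. Image the spares with a high-power objective on days 5 and 7, looking for healthy vacuole clusters in unbroken monolayer.
4. Scan the early plate on day 5. Many patches then suggest resistance, while patches that emerge only later suggest tolerance.
5. Scan the DMSO plates on day 6, before patches merge.
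6. Scan the main plates for all three strains together, once the spares show that clusters have become countable patches. Day 12 comes from a single mutant lineage, so keep your booking flexible.
7. Check by eye that the size filter retains small patches. For each strain, calculate percent survival as 100 × treated patches / DMSO patches, and report both scan days.
8. Recover late survivors and repeat the assay. If survival is high and the delay is unchanged, tolerance across the population is more likely than rare mutants.
9. Run pyrimethamine over the same long schedule to see whether any advantage extends to an unrelated drug.

The complemented clone may show only partial rescue because old mitochondrial DNA damage can remain. A late scan also cannot separate steady slow growth from quiescence that ends as the drug decays.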